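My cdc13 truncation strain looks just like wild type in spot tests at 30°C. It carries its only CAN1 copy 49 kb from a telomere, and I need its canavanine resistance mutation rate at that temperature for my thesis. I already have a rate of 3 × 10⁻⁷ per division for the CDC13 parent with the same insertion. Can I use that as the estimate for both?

Measure the mutant separately, and provisionally expect about 1.2 × 10⁻⁶, four times the parental rate. Spot tests miss the occasional cells in which resection runs 70 kb or more, leaving single-stranded DNA mutable enough to dominate the average. Grow at least twelve cultures per strain at 30°C, select at 23°C, and compare median rates with 95% confidence intervals. Include an insertion beyond 90 kb, where the difference should vanish. The fourfold figure derives from a single allele on a single arm, so report your own measurement.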